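Anyone imaging neurons would assume that a calcium indicator more sensitive to single spikes gives bigger signals. Yet a newer, faster one can give much smaller peaks, partly because they fall between frames and probably because less signal accumulates. Healthy animals then look impaired. The old norm quietly carried the old indicator's properties.

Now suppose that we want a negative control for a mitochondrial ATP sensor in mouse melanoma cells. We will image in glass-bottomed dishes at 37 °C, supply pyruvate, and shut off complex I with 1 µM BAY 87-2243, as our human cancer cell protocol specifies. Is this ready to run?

Not yet, because a number is changing systems, and it brings along the sensitivity of the system that produced it. Our dose is the inherited norm, and the mouse line is the new indicator. Expect respiration to continue, so that a good sensor could seem unresponsive.

Complex I inhibitor doses transfer poorly. Full blockade with this drug can take 20 µM in mouse melanoma against 1 µM in human lines, although few lines have been examined. Titrate oxygen consumption in your cells to at least 20 µM, and take the lowest dose that abolishes maximal respiration, measured with the uncoupler FCCP. However high that looks, judge its specificity by whether complex I knockouts grow unhindered for 72 hours with pyruvate and uridine.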